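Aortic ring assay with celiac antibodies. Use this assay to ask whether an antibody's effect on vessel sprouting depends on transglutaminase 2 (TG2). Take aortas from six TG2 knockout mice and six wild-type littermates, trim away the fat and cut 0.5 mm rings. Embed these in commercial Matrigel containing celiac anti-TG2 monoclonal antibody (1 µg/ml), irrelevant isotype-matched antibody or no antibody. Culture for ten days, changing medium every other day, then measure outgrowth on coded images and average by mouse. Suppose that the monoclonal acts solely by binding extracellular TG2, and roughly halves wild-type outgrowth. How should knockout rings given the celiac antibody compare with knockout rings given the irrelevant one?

Matrigel is a crude basement membrane extract from a mouse tumour with an intact TG2 gene. TG2 is secreted and binds matrix proteins, so it is carried into the extract along with them. Knocking out the gene removes only the ring's own supply, and the sprouts still grow through a gel containing the antibody's target. Little is needed to matter: at roughly 10 mg/ml total protein, TG2 at just 0.01% would be about 1 µg/ml, comparable to the antibody.

Knockout rings therefore cannot be assumed to be resistant. They may well sprout less with the celiac antibody than with the irrelevant one, even though it acts solely through TG2. Whether the reduction is slight or approaches the wild-type halving depends on the lot's TG2 content and how much of the effect requires cell-derived enzyme. Inhibition here would not demonstrate a TG2-independent action.

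Immunoblot the Matrigel for TG2, and repeat the comparison in purified collagen I, with both gel and medium confirmed TG2-free. Under those conditions, the two knockout groups should match.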